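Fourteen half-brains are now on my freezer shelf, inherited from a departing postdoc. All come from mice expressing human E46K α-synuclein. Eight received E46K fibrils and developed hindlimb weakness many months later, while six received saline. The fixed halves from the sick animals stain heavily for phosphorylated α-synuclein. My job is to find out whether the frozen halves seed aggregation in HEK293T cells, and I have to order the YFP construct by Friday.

Plain E46K is tempting, but it could leave every well blank despite all that pathology. These aggregates may simply grow too slowly for cells that double daily. I will order full-length E46K,A53T α-synuclein–YFP, keeping E46K to accept the fold and adding A53T to hasten aggregation. Since that reasoning remains a hypothesis, I will run E46K alone alongside it. Around day four, I will divide total aggregate fluorescence by cell count, compare each line with its own saline-brain wells, and keep whichever best distinguishes the heavily stained brains.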